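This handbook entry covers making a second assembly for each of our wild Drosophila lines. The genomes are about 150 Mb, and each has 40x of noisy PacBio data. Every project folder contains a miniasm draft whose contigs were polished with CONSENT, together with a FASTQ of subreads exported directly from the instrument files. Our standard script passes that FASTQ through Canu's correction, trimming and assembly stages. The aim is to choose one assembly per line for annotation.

1. Confirm the input. Canu can lose much of its contiguity and length when CONSENT replaces its own read correction. Here CONSENT changed only the miniasm contigs, and Canu corrects the raw subreads itself, so that problem does not arise.
2. Run the standard script unchanged, because it already gives Canu the right reads.
3. Compare the result with the polished draft on contiguity, base accuracy and total length against genome size, because either assembler may win on real data.
4. Send the better assembly for annotation, since both represent complete pipelines.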